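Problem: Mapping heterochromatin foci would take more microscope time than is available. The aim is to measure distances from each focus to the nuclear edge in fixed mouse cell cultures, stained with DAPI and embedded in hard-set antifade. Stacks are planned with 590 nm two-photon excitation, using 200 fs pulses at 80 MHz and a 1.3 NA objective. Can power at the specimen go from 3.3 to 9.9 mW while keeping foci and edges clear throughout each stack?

Do not reject 9.9 mW on a cubic estimate of 27-fold bleaching. Under these conditions, a tripling within 2.5–10.5 mW brings about 3–9-fold, so reserve margin for nine. Reliable positions need enough photons, which makes fading per photon the test.

Image six fresh fields briefly at 3.3 mW, then fade three at each power, with gain locked and foci unclipped. Chart fractional signal against accumulated background-subtracted counts, divided by each nucleus's brightness in that first image. If the 9.9 mW trace declines faster or foci are damaged, retain 3.3 mW. Otherwise, map at 9.9 mW with shorter exposures.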